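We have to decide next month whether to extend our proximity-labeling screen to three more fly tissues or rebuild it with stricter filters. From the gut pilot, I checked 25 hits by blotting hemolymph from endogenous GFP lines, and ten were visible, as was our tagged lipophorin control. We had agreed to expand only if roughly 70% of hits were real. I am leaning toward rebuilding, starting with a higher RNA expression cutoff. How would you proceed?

Hold off on rebuilding. Your threshold concerns proteins that circulate, whereas your 40% counts those that both circulate and show on a blot. Tag interference, cleavage and background can hide half or more, so even a perfect screen could fail your rule.

Spend the month blotting as many established hemolymph proteins as possible, with five as the minimum. Match the hits in tagging, abundance, size and processing, which lipophorin alone cannot do. Keep loading and scoring identical, with untagged and intracellular GFP lanes for background and leakage.

Calculate sensitivity, s, as the detected share of all these controls. A list that is 70% real should give about 25 × 0.7 × s bands. With s near one half, that is about nine, and your ten are compatible with expanding. With s near one, it is about seventeen, and rebuilding deserves consideration. Repeat the calculation at both ends of the Wilson interval for s. If the decision flips, add controls or test some blanks after enrichment.

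Leave the RNA cutoff alone meanwhile. Expression may not predict detection, so first compare visible and blank lines with a Mann–Whitney test.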